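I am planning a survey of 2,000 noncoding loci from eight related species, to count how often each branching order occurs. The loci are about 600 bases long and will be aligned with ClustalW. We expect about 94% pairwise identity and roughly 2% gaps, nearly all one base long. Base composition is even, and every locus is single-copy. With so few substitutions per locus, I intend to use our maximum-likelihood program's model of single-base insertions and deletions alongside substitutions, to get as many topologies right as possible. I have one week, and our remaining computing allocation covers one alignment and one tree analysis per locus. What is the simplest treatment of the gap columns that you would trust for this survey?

My first inclination is to use the gaps. Two sequences differ at only about 600 × 0.06 = 36 sites, so extra characters would be welcome, and single-base gaps suit the model. Saturation is negligible at this identity, while even composition and single-copy loci remove my main worries about compositional bias and paralogy.

But the program will see the gaps where ClustalW put them and treat those placements as observations. ClustalW aligns progressively along a guide tree, making gaps cheaper where one already exists and more expensive close by. Two independent deletions a few bases apart can therefore be pulled into one column, at the price of a mismatch or two. The indel model would read that as a rare shared event, and so as good evidence for a clade.

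Does 94% identity rule this out? It makes most columns secure, but the problem depends on how close the gaps are to each other. If 2% means about 600 × 0.02 = 12 gaps per sequence, I might suppose 25 separate events across a locus. That gives 25 × 24 / 2 = 300 pairs, of which roughly 300 × 7/600 = 3.5 would fall within three bases either way. Not all would be merged, but even one could matter on a short branch supported by two or three substitutions.

Would 2,000 loci average it away? I can't count on that, because I would be tallying individual trees. Random errors tend to inflate rare topologies, and errors that follow the guide tree reinforce its mistakes. The allocation also leaves no room to compare aligners or treatments.

I could delete every gapped column, but that discards good substitutions in the other species. Treating gaps as unknown keeps those and gives no weight to shared gaps, although it sacrifices real indel signal and leaves a few misaligned bases.

So I would keep the columns, treat gaps as missing data and run a substitution-only model, counting effectively zero-length branches as unresolved. I am fairly confident this gives defensible counts, though only moderately sure it will get more topologies right than the indel model would.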